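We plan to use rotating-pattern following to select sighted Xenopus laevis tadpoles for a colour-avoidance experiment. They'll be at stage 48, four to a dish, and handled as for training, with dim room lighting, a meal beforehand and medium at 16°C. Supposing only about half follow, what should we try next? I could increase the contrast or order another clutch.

Before doing either, ask whether your entrance test demands something besides sight. A screen with an additional hurdle rejects good candidates along with bad ones. In gene editing, guide RNAs screened with an enzyme that cuts both DNA strands can fail yet work well in pairs with one that only nicks, possibly because the screen needs a second cutting domain.

Your hurdle is swimming, since a stationary animal has no direction. Tadpoles that have just eaten often stay put, so the meal would be my first suspect. If half swim and nine tenths of those follow, you'd record 45%, close to what blind animals achieve by random circling. You could discard a perfectly good clutch.

Count the motionless animals and look for leftover food. Then repeat after a 24-hour fast in clean medium, with no morning feed and none in the dish. That timing is bench experience, so check that most now swim and look healthy. Roughly four fifths of normal animals should follow. Keep the two feeding routines separate: refeed as soon as the pattern test ends, allow a day or two of normal meals as a reasonable guess at recovery, and then feed directly before and throughout avoidance training.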